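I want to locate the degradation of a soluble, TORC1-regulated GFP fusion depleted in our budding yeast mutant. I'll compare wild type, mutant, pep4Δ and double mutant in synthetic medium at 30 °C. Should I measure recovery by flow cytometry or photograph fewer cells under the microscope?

You're relying on one intervention to change one process. Processes are coupled, though, and the intended target gets credit for whatever else changes. The inhibitor PF-4708671 blocks the kinase S6K1 but also raises its phosphorylation, possibly removing a second, noncatalytic function.

Likewise, losing Pep4 may disturb amino acid pools and silence a TORC1-dependent destruction signal. Brighter cells would then overstate the vacuole's direct role.

Use the microscope, since pep4Δ can give almost complete rescue with no trace of vacuolar entry. Counterstain with CMAC and score vacuole and cytoplasm separately. Check the Pep4-positive mutant for luminal signal and, by blot, free GFP near 27 kDa. Include phosphatase-treated lanes to learn whether rescue alters phosphorylation. If the protein returns to the cytoplasm, leave the site unresolved.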